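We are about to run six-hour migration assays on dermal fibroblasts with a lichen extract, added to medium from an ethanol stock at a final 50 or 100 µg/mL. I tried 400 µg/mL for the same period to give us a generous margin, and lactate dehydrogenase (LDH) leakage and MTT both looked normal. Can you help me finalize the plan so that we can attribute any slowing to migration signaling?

You could mistake membrane injury for slowed migration. Harmful constituents may precipitate at 400 µg/mL yet remain dissolved at your working doses, and early MTT can miss the damage. Whether lichen extract does this needs checking.

Measure six-hour LDH across twofold dilutions from 400 to 6.25 µg/mL, holding ethanol constant. Scale vehicle to 0% and full lysis to 100%, then choose only doses below the lowest one exceeding 10%. Gently centrifuge cell-free mixtures too, since a proportionally greater absorbance loss at higher doses indicates precipitation.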